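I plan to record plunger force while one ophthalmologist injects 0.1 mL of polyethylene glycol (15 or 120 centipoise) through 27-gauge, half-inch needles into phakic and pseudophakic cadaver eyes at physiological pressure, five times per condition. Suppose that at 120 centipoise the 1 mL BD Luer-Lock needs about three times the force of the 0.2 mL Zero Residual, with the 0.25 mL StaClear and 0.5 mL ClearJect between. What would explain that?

Plunger force is approximately fluid pressure multiplied by piston area, plus seal friction. For a needle bore of roughly 0.2 mm, delivering 0.1 mL at 120 centipoise over five seconds requires about 800 kPa. On the 1 mL syringe's piston, roughly 4.7 mm across, that means about 14 N.

Differences between eyes are negligible by comparison. Physiological pressure is about 2 kPa, and even a rise to 10 kPa adds under 0.2 N. Lens status has no bearing on the resistance inside the needle.

Injection duration matters more, since viscous pressure scales with flow. However, explaining the whole result would require injecting about three times faster with the hardest syringe to push. An operator would more likely slow down, narrowing the gap. Durations read from the force traces will show whether timing changed the ratio.

The likeliest explanation is therefore barrel cross-section. The same needle and flow demand the same pressure, and a narrower piston produces it with less force over a longer stroke. A threefold difference requires only about a 1.7-fold diameter ratio, roughly 4.7 versus 2.7 mm, with the other two syringes presumably between. At 15 centipoise the viscous contribution falls eightfold, so absolute differences should shrink and seal friction should matter more.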